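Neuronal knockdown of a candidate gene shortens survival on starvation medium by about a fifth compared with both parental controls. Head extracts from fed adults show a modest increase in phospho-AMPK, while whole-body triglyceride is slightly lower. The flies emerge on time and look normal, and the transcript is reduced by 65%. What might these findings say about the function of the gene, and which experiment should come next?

The gene may help neurons maintain energy balance, with its loss leaving smaller reserves for starvation. Reduced feeding, hyperactivity or altered endocrine signaling could each explain this, so a direct role in AMPK regulation is not established. The modest phospho-AMPK rise is inconclusive, since driving even a non-targeting hairpin in neurons may cause one, which parental controls would miss.

I would next measure triglyceride and glycogen after 0, 12 and 24 hours of starvation, using age-matched flies of one sex, both parental controls and about five replicates.

- Lower starting stores with normal depletion suggest an intake or storage problem, so measure feeding.
- Faster depletion suggests higher expenditure, so monitor activity and sleep.
- Stores that remain high near death suggest defective mobilization, so examine AKH signaling.

Include a second, non-overlapping hairpin and a matched, driven GFP or luciferase hairpin to check specificity, and repeat the blot against the latter. If the phenotype holds, adult-only knockdown with Gal80ts will test for a developmental contribution.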